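A dead yeast cell can glow red. When mating pheromone is combined with normally harmless sorbitol, many cells die, for reasons unknown, and in a red and green reporter assay they seem to have chosen one signalling pathway over the other. Tolerance in one setting does not carry over to another, and casualties can resemble responders.

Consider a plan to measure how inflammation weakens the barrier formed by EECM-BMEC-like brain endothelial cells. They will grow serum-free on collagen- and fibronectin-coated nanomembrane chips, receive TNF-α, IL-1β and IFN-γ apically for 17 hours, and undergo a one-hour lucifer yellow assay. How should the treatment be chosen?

Here again several stimuli act together, and any cells they destroy will still influence the readout. The cytokine mixture is the counterpart of pheromone with sorbitol, and an empty patch of membrane is the red corpse. Dye crossing that patch exaggerates the loosening of junctions. The yeast worker can switch to potassium chloride, but these cytokines are the subject of the experiment, so their dose must be adjusted.

The useful range lies far below the customary ng/ml, a sensitivity that remains unexplained. About 10 pg/ml each activates these monolayers, 25 disrupts most barriers, and 50 to 100 causes cell loss. Test those doses along with 0 and 1 pg/ml. Establish coverage across the live membrane before adding dye, and report chips too damaged to assay. For barrier breakdown, work near 25 pg/ml.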